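Skimming, I'd have decided that yeast mothers don't need mitochondrial division to keep protein aggregates out of their buds, since they manage without the division gene. But unopposed fusion then builds mitochondrial nets, which hold the aggregates back. The defect shows when fusion is removed too. So a loss can bring on its own substitute, leaving the final count looking healthy.

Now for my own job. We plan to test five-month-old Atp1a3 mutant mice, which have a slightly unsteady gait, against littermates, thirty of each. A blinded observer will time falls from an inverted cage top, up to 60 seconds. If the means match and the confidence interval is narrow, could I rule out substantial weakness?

Hang time is also a final count, reachable in more than one way. Grip corresponds to division, and the nets to a change of posture: impaired mice can keep still, hook their hind paws and wrap their tails. That probably explains how they equal controls. My narrow interval would describe time on the lid, and a large strength deficit would remain quite possible.

I can't delete a posture, so I'll change the task. After filming the lid test and scoring those three behaviours, I'll give three 60-second trials on a 3 mm rod above padding. I'll record falls, lifting of the hindquarters and travel, and count reaching an end post as success.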